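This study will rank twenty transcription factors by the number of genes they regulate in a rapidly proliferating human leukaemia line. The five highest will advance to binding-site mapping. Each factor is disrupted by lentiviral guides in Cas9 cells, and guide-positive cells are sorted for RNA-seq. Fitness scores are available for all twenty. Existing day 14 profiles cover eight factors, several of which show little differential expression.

We will base the ranking on day 4 harvests, using day 2 for essential factors, each with same-day controls. Factors with flat day 14 profiles will be labelled unresolved until resampled early. Extensive responses at days 3–5 can disappear by about day 7, despite sorting and a non-essential score, possibly through outgrowth of functional cells or compensation. Ranking on late counts could therefore discard the broadest regulators. Because findings vary between laboratories, we will first profile several factors on days 2, 3, 4, 5 and 7 and adjust the schedule accordingly.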